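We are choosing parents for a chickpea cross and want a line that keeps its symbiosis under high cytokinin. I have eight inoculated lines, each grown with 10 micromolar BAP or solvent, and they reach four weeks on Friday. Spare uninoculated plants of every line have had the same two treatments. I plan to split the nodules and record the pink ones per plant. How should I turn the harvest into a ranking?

Most people would rank by the ratio of pink nodules with BAP to pink nodules with solvent. That could select your best producer of pseudonodules. In chickpea, these BAP-induced structures can be pink by four weeks and have peripheral vasculature while holding no rhizobia. The evidence is thin and cultivars may differ, so open your spare treated plants to check.

Build the ranking on infected cells instead.

1. Count every swelling, then draw a random sample from each plant, pink ones included.
2. Cut 100 micrometre central sections in 3% agarose and apply 0.05% toluidine blue, pH 4.4. Time the stain using uninoculated BAP plants as negatives and inoculated solvent plants as positives. Check the uninoculated solvent plants for contamination.
3. Accept structures whose large central cells have dark purple contents. Reject those showing only smaller, unstained interiors across several sections. Disregard wall staining and mark decayed material unscorable.
4. Multiply each plant's total by its own infected fraction.
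5. Rank lines by mean infected nodules with BAP divided by the solvent mean, with uncertainty intervals.

Test nitrogen fixation separately in your shortlisted parents.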